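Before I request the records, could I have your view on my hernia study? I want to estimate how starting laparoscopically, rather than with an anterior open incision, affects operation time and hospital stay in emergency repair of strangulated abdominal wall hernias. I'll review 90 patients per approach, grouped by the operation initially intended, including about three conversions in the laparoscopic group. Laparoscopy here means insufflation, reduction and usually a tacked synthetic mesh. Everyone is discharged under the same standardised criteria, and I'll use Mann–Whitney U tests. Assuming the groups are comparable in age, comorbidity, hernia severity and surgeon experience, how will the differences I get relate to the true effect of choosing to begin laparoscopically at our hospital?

The three conversions catch my eye, since those patients will probably have longer operations and stays. Does counting them as laparoscopic distort anything? You are asking about choosing to begin laparoscopically, and occasionally having to convert is part of that choice, so they belong exactly where you have put them. Moving them would tend to flatter laparoscopy, and three in ninety will shift a rank comparison little anyway.

With comparable groups and common discharge criteria, your differences should fairly estimate the true effect at your hospital, within sampling error. I would request the records and report the size of each difference, with a confidence interval, alongside the Mann–Whitney tests.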